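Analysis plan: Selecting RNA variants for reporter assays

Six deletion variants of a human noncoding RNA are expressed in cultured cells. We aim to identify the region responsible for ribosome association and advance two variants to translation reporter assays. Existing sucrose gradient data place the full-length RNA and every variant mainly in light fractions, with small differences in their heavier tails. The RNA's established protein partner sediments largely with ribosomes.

Variant selection will wait until full-length RNA retention is established. Its separation from its partner suggests losses during processing, so ranking the existing tails could confuse survival in the gradient with association in cells. Light cross-linking carries the same risk.

Cells expressing full-length RNA will receive 0, 0.5, 1, 2 or 3% formaldehyde for 10 minutes at room temperature, then 100 mM glycine. Washed cells will undergo detergent lysis and five 10-second sonications on ice, which fixed polysomes endure. Fractions will be protease-treated and heated before RNA measurement.

We define R as signal in fractions at or beyond 40S divided by summed signal. The working dose will be where R stops increasing, capped by efficient lysis, regardless of wider peaks. We provisionally expect 2%, although its generality is untested.

Provided the partner follows the RNA and eIF3 remains focused at 40S, all variants will be measured at that dose and ranked by R(variant)/R(full-length). The two lowest will advance after confirmation by unfixed aptamer pulldown against a tag-only control. These ratios represent relative comigration, not absolute occupancy.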